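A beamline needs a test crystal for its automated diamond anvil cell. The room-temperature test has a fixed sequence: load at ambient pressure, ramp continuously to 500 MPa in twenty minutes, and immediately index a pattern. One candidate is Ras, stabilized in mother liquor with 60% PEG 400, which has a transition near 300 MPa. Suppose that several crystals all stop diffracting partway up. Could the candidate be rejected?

Failure during a forced change of state normally calls for caution. Packed molecules probably need a long time to convert in unison, and a quick ramp can leave them too varied to diffract. Ras crystals that would fail near 300 MPa can reach 500 MPa and more if first held overnight near 200 MPa. A continuous ramp thus misleads anyone seeking their highest usable pressure.

Here, however, the question is whether they survive one prescribed sequence, and the continuous ramp is part of that sequence. Mixed conformers may well explain the failure, but a crystal that needs a different schedule is still unfit for this job. The result can be taken at face value, without further trials. Record Ras as unsuitable for the twenty-minute test, and screen the next candidate.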